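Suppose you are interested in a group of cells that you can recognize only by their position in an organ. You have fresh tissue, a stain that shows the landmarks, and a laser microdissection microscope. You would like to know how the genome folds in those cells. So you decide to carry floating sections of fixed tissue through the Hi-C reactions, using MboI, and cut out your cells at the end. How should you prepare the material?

Your most important decision is made at the vibratome: cut at about 10 µm, the width of a nucleus. Fear of tearing will push you toward 50 or 100 µm, but MboI digests thick sections poorly, and what it leaves uncut cannot form ligation junctions. Don't let micrococcal nuclease reassure you, because it works at thicknesses where MboI struggles. Enzyme size may explain this, although that is untested.

How does something so thin survive? You fix it properly. Give small blocks four hours in 1% paraformaldehyde at 17°C, then add glycine to quench. Clear nucleosomal bands from micrococcal nuclease tell you that you haven't overfixed. Now cut 8–10 µm sections into ice-cold PBS, beginning with a speed of 0.5 mm/s and an amplitude of 0.75 mm.

Lyse them for twenty minutes on ice with 0.2% Tween-20 in the buffer. Move them to 1.2% SDS at 65°C for a full hour. They can take it, and it helps digestion. Follow with three steps at 37°C: fifteen minutes in 1% Triton X-100, a night in MboI, and two hours of biotin fill-in. Ligate at 25°C for eight hours, and only then stain and dissect.

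Remember that each nuclear profile holds roughly half a cell's DNA. You need around 600 profiles for a usable library, and more for fine resolution. Divide your DNA mass by 6 pg to find how many diploid cells it represents. If your question requires whole nuclei, these sections won't serve.

Finally, the evidence for this cutoff is narrow, coming from mouse liver under one set of conditions. With any new tissue or enzyme, cut a range of thicknesses and digest them with the restriction enzyme you will really use. Choose one whose DNA becomes a shorter smear on a gel and recovers a sharp, high band after ligation.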